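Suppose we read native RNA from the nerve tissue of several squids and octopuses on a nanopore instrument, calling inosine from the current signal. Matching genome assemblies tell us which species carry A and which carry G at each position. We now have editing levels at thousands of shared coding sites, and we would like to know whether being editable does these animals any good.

Most people would first discard edits that restore ancestral amino acids. Yet whatever the instrument, ancestry shows only that G was once tolerated, which useful editing also requires. Keep everything. If editability were worthless, strong recoding sites in excess of the weak sites' nonsynonymous-to-synonymous ratio would have to prefer G, and should become G at least at the neutral rate. Count those substitutions in a descendant you left out when calling ancestral editing. A significant shortfall supports adaptation collectively. Laboratories disagree here, so vary your species and your calling rule separately.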